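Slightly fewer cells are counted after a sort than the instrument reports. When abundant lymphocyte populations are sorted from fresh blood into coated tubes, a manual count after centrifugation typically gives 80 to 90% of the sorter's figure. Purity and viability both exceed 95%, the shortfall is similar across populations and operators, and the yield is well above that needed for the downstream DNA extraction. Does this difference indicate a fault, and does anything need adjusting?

No, this does not indicate a fault, and nothing needs adjusting. Recovering 80 to 90% of the reported count after centrifugation is a good result.

The sorter reports the droplets it was instructed to deflect, whereas you count the cells that reached the tube and remained after handling. The gap usually has three ordinary sources:

1. Some cells are lost during centrifugation and removal of the supernatant. A single spin can readily cost around 10%, which could explain most of your difference.
2. A few sorted droplets do not contain the intended cell, and a few cells stick to the tube wall or break up, even in coated tubes.
3. Manual counting is imprecise. Counting 100 cells carries a sampling error of about 10%, although this adds scatter rather than a consistent shortfall.

Your purity and viability above 95% are reassuring, and the similar recovery across populations and operators argues against selective loss or a problem with technique. With ample cells for DNA extraction, there is little to gain from chasing the remainder.

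Carry on with the current protocol. When you need a particular number of cells, sort about 25 to 30% extra, and use the measured DNA concentration to set downstream input. If you report cell numbers, state whether they are sorter counts or manual counts.

I would only investigate if recovery fell persistently below your usual range, say under 70%, or if purity or viability declined. In that case, count an aliquot before spinning. A low count at that stage points to drop delay or side stream alignment, while a normal one points to the spin or aspiration.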